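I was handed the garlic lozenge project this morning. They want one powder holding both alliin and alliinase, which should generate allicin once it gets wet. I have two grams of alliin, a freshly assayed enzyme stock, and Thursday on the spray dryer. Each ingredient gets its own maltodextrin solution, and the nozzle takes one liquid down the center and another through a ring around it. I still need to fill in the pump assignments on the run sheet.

The usual choice is to tuck the enzyme into the center for protection, but that encourages it to consume alliin during drying. The likely reason is that little alliin molecules diffuse inward, where the droplet stays wet and the enzyme keeps working longest. Allicin made that early won't last, so I could forfeit upwards of a fifth of my yield. Gentle drying in maltodextrin barely harms alliinase anyway. I'll pump alliin down the center and enzyme through the ring. Since dryers may differ, I'll check with one swapped run.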